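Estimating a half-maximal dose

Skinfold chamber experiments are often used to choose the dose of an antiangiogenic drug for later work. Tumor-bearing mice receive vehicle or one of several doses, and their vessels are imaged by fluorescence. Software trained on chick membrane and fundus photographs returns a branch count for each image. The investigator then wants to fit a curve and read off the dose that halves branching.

Inspect the tracing of the widest vessels at every dose before fitting anything. The software may turn one thick vessel into a lattice and mark forks repeatedly, so a drug that narrows vessels can appear to remove branches. Counts may be inflated about tenfold even with sound lengths and convincing overlays.

Mark forks by hand first, then zoom in, expecting one centerline per vessel and one marker per fork. Calculate automated/manual for each dose. If false junctions are common or vary with dose, fit manual counts. Evidence is limited, so borrow no correction factor.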